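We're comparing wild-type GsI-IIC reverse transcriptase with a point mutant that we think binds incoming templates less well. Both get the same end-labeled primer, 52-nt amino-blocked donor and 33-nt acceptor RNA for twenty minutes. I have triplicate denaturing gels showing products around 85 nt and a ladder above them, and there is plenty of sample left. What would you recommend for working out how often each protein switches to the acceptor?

Sequence the longer bands for each protein, and credit only their acceptor-containing share. An 85-nt product can also arise by a jump into the middle of another donor. The amino block does not reliably prevent entry at the donor's end either, and unannealed primer can apparently start at template ends. Equally bright bands could therefore conceal different amounts of acceptor switching.

First quantify U, the finished but unswitched cDNA including non-templated additions, and the intensity I of each longer size region, uncorrected for length. Elute each region, amplify it without relying on acceptor sequence, and collect about 100 independent reads. That gives fractions within roughly ten percentage points, so read more for subtle differences.

Let c be the share of a region's reads that open with a correctly primed, complete donor copy. Let a be the share of all its reads in which that copy proceeds into acceptor, allowing a few added junction bases. Percent switched is 100 × Σ(I × a) / [U + Σ(I × c)].

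This estimate is unvalidated and sensitive to amplification bias, so run no-acceptor and primer-plus-acceptor lanes for both proteins. Your inferred donor-derived signal should roughly match the no-acceptor lane.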